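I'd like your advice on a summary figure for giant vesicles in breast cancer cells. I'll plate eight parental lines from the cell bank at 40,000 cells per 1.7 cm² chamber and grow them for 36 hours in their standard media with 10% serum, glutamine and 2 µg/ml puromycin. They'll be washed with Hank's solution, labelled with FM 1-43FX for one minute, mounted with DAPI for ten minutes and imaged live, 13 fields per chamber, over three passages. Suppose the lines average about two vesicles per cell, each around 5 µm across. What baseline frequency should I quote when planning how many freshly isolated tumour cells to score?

I wouldn't quote a baseline from this experiment, and I certainly wouldn't plan around two per cell.

My first thought is that monolayers in serum might make vesicles that cells in a tumour don't. That could be so, and only fresh material can settle it, but there is a more immediate problem in your medium. These are parental lines, so they have no puromycin resistance gene, and 2 µg/ml is a normal selection dose that kills many sensitive lines within two to three days. At 36 hours, translation will have been inhibited for a long time, and many cells will be dying or detached. Dying cells bleb and vacuolate, readily producing structures around 5 µm across. All eight lines share that exposure, so agreement across lines and passages wouldn't reassure me. If the DAPI mountant is a glycerol-based one, it adds an osmotic shock just before imaging.

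So your average would describe poisoned cells, and I can't see a way to correct it back to healthy ones. If the real frequency is much lower, you would score far too few tumour cells.

I'd repeat without puromycin, image in buffer with Hoechst, and exclude dead or apoptotic cells. Then I'd pilot a few hundred viable cells from each of several tumours and size the study from those counts. As a rough guide, finding none in 300 cells only puts that sample's frequency below about 1%.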